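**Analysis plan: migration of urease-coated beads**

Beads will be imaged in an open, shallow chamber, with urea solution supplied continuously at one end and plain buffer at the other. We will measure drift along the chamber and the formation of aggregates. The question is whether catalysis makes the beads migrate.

Drift alone will not establish this. Opposed acid and base feeds circulate one reactive emulsion even without its reaction, although its clustering needs the product, so our feeds need checking too.

Holding depth and pumping constant, we will compare the complete system with inactive-enzyme beads under identical feeds, and with active beads without urea. The first control matters most, because removing urea also alters a feed. Flow pattern, speed and aggregation will be scored separately. A change in just one control implicates that ingredient. We will attribute to catalysis only what clearly weakens in both.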